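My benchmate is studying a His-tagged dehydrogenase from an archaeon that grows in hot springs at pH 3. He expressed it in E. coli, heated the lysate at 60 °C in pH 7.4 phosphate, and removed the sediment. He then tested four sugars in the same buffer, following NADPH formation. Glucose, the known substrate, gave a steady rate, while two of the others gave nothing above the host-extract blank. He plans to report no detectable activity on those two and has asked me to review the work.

The assay ran at pH 7.4, just as the preparation did, so the acidity of the organism's habitat does not matter here. Heat-enriched enzyme can precipitate when transferred from neutral buffer into an acidic assay, creating false negatives. Evidence for that is sparse, but where it occurs, unheated metal-affinity purification is the remedy to try. His enzyme underwent no such transfer, and the steady glucose rate shows that it works in this buffer. He should keep the preparation and report both sugars as giving no detectable activity under these conditions.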